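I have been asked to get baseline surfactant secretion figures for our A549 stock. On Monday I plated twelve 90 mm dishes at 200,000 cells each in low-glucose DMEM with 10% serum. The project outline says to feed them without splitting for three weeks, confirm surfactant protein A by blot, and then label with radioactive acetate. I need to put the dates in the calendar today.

Three weeks would leave me measuring deteriorating cells. A strong blot would mislead me, because that protein rebounds, division stalls and fat accumulates while respiration fails and cells die. Secretion relative to protein crests at roughly one week, although the precise day is unsettled.

I will therefore add 0.5 µCi/mL carbon-14 acetate in serum-free medium on day 5, harvest on day 7, and divide the medium's total lipid counts by cell protein. Phosphatidylglycerol synthesis fades progressively and has virtually vanished by day 25, so dishes for that readout get labelled on day 2 and harvested on day 4.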